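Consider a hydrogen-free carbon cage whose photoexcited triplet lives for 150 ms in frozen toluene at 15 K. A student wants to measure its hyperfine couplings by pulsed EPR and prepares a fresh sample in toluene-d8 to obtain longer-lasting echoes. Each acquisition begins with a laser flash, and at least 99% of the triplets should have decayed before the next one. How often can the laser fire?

An observed decay rate sums molecular and matrix contributions: 1/τ = k_intrinsic + k_matrix. Deuterating the glass can remove roughly 1 s⁻¹, even for a solute without hydrogen. Against a total below 7 s⁻¹, that matters, so reusing 150 ms risks flashing too often. Allow about a third more, or 200 ms, and apply f ≤ 1/(τ ln 100), which gives about 1 Hz. This allowance rests on little evidence. Therefore, record the echo against delay for at least five expected lifetimes in the new glass, and recalculate f from the slow decay.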